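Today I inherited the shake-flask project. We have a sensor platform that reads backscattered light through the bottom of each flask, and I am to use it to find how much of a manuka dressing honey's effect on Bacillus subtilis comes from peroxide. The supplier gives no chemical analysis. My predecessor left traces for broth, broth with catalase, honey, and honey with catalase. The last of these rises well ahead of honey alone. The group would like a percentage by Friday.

A quick percentage from those four traces could overstate peroxide and shortchange everything else. Manuka carries methylglyoxal (MGO), and catalase can partly rescue cells from MGO alone. Whether that reflects protein binding or peroxide arising during MGO exposure is unsettled, and I have no standard factor to apply. The catalase-only flask cannot tell me, because it contains no MGO.

What I need most, then, is artificial honey with MGO, run with and without catalase. Not knowing our content, I will bracket it with 200, 600 and 1,500 mg/kg. I will dilute these and the real honey identically over 1–32% w/v, adding doses where delays are measurable. Each replicated batch gets about 1,000 cells/mL, plus untreated, catalase-only and sugar-only flasks.

I will use the smallest amount of catalase that clears peroxide spiked into honey. I will also try the same mass of albumin, because rescue there would point towards binding.

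Runs must last 24 hours. Low doses mostly postpone growth, so final biomass tells me little, and stopping early would mistake postponement for complete inhibition. I will interpolate when blank-corrected backscatter reaches 10% of the untreated maximum, after checking that the sensor resolves that level. Flasks that never get there go down as over 24 hours and stay out of the arithmetic.

Subtracting the crossing time of broth with the same catalase treatment gives each delay, D. For every dose I need P = D(honey) − D(honey + catalase), and for each MGO level, R = D(MGO) − D(MGO + catalase).

I will report roughly (P − R)/D(honey) to P/D(honey), showing how the bracket changes it. Negligible R means ordinary subtraction was fine. If P fails to exceed R beyond replicate error, I cannot claim peroxide contributes.

Nobody has validated this adjustment, which assumes additive delays and similar MGO behaviour in both honeys, so I will also assay peroxide in diluted honey. I will label the rest non-peroxide, without assuming it is all MGO.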